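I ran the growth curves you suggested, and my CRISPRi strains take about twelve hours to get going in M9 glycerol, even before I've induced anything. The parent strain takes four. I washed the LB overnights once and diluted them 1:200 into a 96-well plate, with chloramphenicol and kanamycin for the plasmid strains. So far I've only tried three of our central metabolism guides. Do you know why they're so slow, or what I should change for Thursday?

My best bet is the abrupt shift from LB to glycerol, made worse by two plasmids and two antibiotics. Leaky dCas9 repressing your metabolic targets is the next possibility.

For Thursday, preculture everything in M9 glycerol, starting a day early, and dilute growing cells to an OD600 of about 0.02. Include a non-targeting guide or empty guide vector, with and without antibiotics.

If everything recovers, it was the medium shift. If only the targeting strains lag, suspect leak and move to tighter or weaker dCas9 expression. If the control lags only with antibiotics, halve their concentrations, and if it lags either way, suspect plasmid or dCas9 burden.

If time is short, adding 0.1% casamino acids usually cuts the lag, though it can mask biosynthetic phenotypes.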